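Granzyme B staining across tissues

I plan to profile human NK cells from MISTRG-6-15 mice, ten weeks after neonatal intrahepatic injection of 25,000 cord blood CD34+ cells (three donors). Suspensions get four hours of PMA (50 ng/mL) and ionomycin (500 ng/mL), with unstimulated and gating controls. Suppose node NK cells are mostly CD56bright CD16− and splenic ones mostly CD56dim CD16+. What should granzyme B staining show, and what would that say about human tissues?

Granzyme B is stored in granules before any stimulus arrives, so your unstimulated samples give the clearest comparison. PMA and ionomycin trigger granule release and CD16 shedding, so define the subsets in those samples too.

Stores are large in CD56dim CD16+ cells and small in resting CD56bright cells. Most splenic NK cells should therefore stain strongly, while nodes should show a lower positive fraction and dimmer staining. Four hours of stimulation may lower the splenic signal, but is unlikely to erase the difference.

Could the mouse host have created this contrast by stalling maturation in the nodes? That would be a concern if the distribution departed from the human one, but human nodes are also dominated by CD56bright CD16− cells, and human spleen by CD56dim CD16+ cells. The mature splenic population also shows that these mice support maturation.

The result would support the same division in people, with the spleen holding NK cells ready to kill and the nodes holding less mature, less cytotoxic ones. Exact percentages may differ, but the direction should carry over.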